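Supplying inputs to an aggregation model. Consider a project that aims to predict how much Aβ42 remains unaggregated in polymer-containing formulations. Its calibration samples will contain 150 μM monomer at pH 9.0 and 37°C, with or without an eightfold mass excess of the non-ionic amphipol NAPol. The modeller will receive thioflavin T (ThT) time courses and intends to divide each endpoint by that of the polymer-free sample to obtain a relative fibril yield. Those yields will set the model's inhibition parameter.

The proposed division assumes that a given mass of fibrils is equally bright in both samples, which cannot be taken for granted. After 24 hours this NAPol mixture is only weakly fluorescent, although its fibrils look as numerous as the control's under the electron microscope. A model fitted to ThT could therefore assign near-complete protection to a sample containing fibrils.

Begin by establishing whether fibrils are present. Incubate for 24 hours, so that the control has formed them, and dilute each sample to 15 μM. Apply 5 μL to a glow-discharged carbon grid for one minute, follow with one minute in 0.75% uranyl formate, and compare several fields. Small round particles are no proof of oligomers, because NAPol alone forms particles of similar size.

Images cannot supply the yield. A grid may look full when most of the peptide is not fibrillar, so the polymer may be causing real inhibition. The alternative, that it coats fibrils and obstructs the dye, is untested.

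The parameter must therefore rest on a dye-free measurement. Sedimentation is a reasonable first attempt, though it lacks validation for this mixture. Verify that preformed fibrils pellet in the presence of polymer and that fresh monomer does not. When the control reaches its plateau, read both samples against matched blanks, centrifuge, and assay total and supernatant peptide by HPLC. Then calculate:

Pelleted fraction = (total − supernatant) / total.

Where polymer depresses ThT clearly more than this fraction, give the modeller the dye-free values. Where the two decline proportionally, report reduced aggregation. Where neither declines, continue with ThT. The comparison tests for under-reporting without identifying its cause.

The mismatch is not established at neutral pH or for other mixtures, so each new formulation needs its own check. Fit the model to fluorescence only where it has been shown to track dye-free fibril mass.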